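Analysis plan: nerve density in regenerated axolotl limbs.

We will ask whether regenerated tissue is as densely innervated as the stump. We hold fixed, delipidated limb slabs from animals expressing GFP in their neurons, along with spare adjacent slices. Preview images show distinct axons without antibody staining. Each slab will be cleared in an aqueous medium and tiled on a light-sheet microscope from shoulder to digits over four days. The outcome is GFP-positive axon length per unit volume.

We will include 1% (w/w) EDTP (Quadrol, which is not EDTA) in the matching solution, mounting gel and imaging bath. GFP bleaches under light and also fades while standing at room temperature, so low laser power alone could leave the regenerate, imaged last, looking poorly innervated. EDTP brightens GFP and slows both losses.

Preparation. The solution will contain, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. We will measure its refractive index and pH. We will not raise the dose, since more EDTP can alter tissue size and thus our density estimates. Slabs will incubate in darkness at 25 °C, with daily changes, until transparent. We will allow at least a day for brightening, an untested starting point at this thickness. They will then be embedded in 2% agarose made in that solution, set at 4 °C, and imaged in a bath of the same liquid.

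Pilot. Evidence for protection over days is mostly qualitative, and the benefit in axolotl tissue needs checking. Before committing slabs, we will put adjacent slices through the planned exposure schedule with EDTP, without it, and without it at matched pH. The last condition is needed because EDTP is alkaline and GFP responds to pH. Retention will be final intensity divided by initial intensity, both background-subtracted, with the baseline taken after equilibration. Regions imaged only at the start and end will distinguish storage fading from bleaching. We will proceed if retention improves and slice dimensions remain stable.

Acquisition and interpretation. Exposure will stay low because protection is partial. After each run, we will reimage the first shoulder tile and repeat its tracing. If detectable axon length has fallen, we will report that any deficit in the regenerate is confounded with imaging order.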